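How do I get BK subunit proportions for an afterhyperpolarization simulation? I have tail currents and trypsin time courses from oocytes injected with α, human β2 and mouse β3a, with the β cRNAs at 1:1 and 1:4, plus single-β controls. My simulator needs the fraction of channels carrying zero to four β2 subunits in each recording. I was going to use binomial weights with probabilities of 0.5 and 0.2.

Those probabilities would overcount β3a-rich channels and distort your simulated tails. In oocytes, β2 wins the competition by around fourfold or more, however well β3a expresses alone. Your 1:4 condition may therefore be nearer to half β2.

Extend the series to 1:4, 1:8, 1:12 and 1:24 β2:β3a, with β2:α near 1:1, using one set of stocks and one batch of oocytes. Your probability should be p = sQ2/(sQ2 + Q3), where the Q values are injected amounts and s is a common correction.

To find s, obtain τ2 and τ3 by fitting normalized control digestions to [1 − exp(−t/τ)]^n, confirming that n is near four. Let a = exp(−t/τ2) and b = exp(−t/τ3). Fit every mix jointly to [1 − pa − (1 − p)b]^4, varying only s. Repeat with the segregated alternative, p(1 − a)^4 + (1 − p)(1 − b)^4.

If mixing fits better across ratios, weight channels with k β2 subunits by C(4,k)p^k(1 − p)^(4 − k). Independence remains an assumption, so inspect the residuals, and do not carry an oocyte s over to neurons.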